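A fluorescent dye assay is meant to show whether red light raises nitric oxide in retinal cells. In fuel-free buffer it shows nothing, while with pyruvate the signal rises, possibly because respiration is fed. A stripped-down test environment can thus conceal what cells are able to do.

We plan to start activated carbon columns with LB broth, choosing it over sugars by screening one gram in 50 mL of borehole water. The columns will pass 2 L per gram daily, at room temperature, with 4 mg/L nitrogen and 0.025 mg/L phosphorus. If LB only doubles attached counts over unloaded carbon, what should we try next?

Our screen is also a deprived environment, and would undersell any candidate that depends on its surroundings. The retinal cells lack fuel, whereas sugar-fed bacteria probably lack minerals, so more fuel would not help. Flow can accumulate a supply that no flask holds, letting sucrose produce several times more biofilm than LB. Give the rejected sugar a column trial.

1. Total the eight-day supply. Here it is 64 mg nitrogen and 0.4 mg phosphorus per gram, exceeding the approximately 1.2 and 0.26 mg required.
2. Adsorb 24 mg sucrose per dry gram over 24 hours, and rinse.
3. Run once-through alongside LB and unloaded columns.
4. Count attached cells near day eight, at the short-lived peak.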